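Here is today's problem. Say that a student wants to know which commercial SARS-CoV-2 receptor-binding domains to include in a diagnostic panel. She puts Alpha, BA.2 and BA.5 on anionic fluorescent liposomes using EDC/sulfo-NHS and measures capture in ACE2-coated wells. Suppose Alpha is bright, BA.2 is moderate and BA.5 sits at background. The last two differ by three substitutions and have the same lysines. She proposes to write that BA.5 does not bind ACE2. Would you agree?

You should not. Functional BA.5 protein can lose its whole signal through direct coupling to these liposomes, yet bind when attached through biotin. It is tempting to argue that the same lysines must give equivalent conjugates, but matching lysines offer no protection. Just how the coupling does the damage remains unsettled.

Her first move is to take the liposomes out of the question. She should run uncoupled BA.5 and BA.2 in a dilution-series ACE2 ELISA and detect a tag they share. She needs blocker-only wells, and she should block with skim milk because BA.2 adheres to BSA. If both proteins bind, the attachment is the suspect. If BA.5 fails here too, she looks at folding, aggregation and a new lot before declaring binding lost.

Then she rebuilds the panel with the same C-terminal Avi-tag on every member, including Alpha. She biotinylates with BirA, clears the free biotin, confirms a neutravidin gel shift, and loads each equally onto aliquots of one streptavidin-liposome batch. She titrates around 100 ng/mL protein with 1 µM total lipid, and she chooses her panel from those readings.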